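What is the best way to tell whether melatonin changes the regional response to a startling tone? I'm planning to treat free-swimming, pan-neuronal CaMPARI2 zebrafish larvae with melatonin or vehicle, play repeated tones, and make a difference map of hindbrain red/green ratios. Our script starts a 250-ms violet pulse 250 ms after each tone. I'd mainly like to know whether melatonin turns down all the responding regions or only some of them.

**Best answer:** Those ratios arise because CaMPARI2 switches permanently from green to red when high calcium and violet light coincide. Your difference map therefore depends on when the light is on.

A larval acoustic escape can be done within 200 ms, so your script looks natural. However, responding hindbrain regions label more strongly and consistently when the pulse starts 750 ms after the tone. Your early pulse will still label them, but a weak, variable vehicle map makes it hard to tell a region that melatonin spares from one that it dampens. Make 750 ms your default and proceed like this.

1. Verify the onset in vehicle fish, since labs have had mixed results. In a single session, give separate groups identical pulses at 250 or 750 ms and normalize both to one pre-stimulus control. Keep the onset with stronger, more consistent enrichment in regions chosen ahead of time.
2. Use that onset for both treatments. Workable conditions are 100 tones spaced 45 s apart, with 250-ms pulses of 405-nm light at about 1.1 W/cm² at the sample.
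3. Give each treatment its own control group, with identical tones and light but with each pulse ending as the tone starts.
4. Record escapes. Within each treatment, confirm that the mapping and control groups respond at similar rates, because larvae see the light and its timing can alter behavior. Report any difference between melatonin and vehicle alongside the maps.
5. For each fish, divide each region's red/green ratio by that region's median in the matching control group.

These values describe activity associated with the tone. They may include swimming or arousal after the escape, so don't assign a melatonin effect entirely to the initial burst. Build your difference map from the normalized values, and compare the size of the melatonin effect across the responding regions.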